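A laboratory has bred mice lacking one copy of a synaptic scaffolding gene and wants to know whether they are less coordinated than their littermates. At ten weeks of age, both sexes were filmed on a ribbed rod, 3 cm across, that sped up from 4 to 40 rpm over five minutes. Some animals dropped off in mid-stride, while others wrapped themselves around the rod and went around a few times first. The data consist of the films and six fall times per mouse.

The animals that went around with the rod were gaining seconds without walking. Their fall times therefore contain two phases.

Let T be the time of the fall, capped at 300 seconds. Let W be the time of the first complete passive revolution, with W = T if there is none. The remainder, including any resumed walking, is R = T − W. Since T = W + R in every trial, the genotype differences in means, taken over the same trials, obey:

ΔT = ΔW + ΔR

Ending trials at the first revolution measures only ΔW and loses any phenotype in ΔR. Timing falls gives the sum but hides its source.

So score W, T and the number of revolutions from each film. Analyze these and R by genotype and sex, with trials as repeated measures. If R is often zero, bootstrap whole mice for confidence intervals.

Shorter W in mutants fits impaired coordination. Shorter R with fewer revolutions and similar W suggests less ability or motivation to hang on. Call walking unaffected only if the interval for ΔW excludes a meaningful deficit.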